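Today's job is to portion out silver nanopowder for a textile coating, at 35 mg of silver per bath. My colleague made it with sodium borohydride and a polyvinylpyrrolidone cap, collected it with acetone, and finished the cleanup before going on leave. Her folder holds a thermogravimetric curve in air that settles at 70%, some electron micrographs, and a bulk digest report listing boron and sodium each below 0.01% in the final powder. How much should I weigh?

Boron and sodium are practically absent from the bulk digest, and that settles it for me. A borohydride preparation collected with acetone can carry sodium borate through many washes. That salt survives heating and would make the residue overstate the silver. But it cannot be hiding in a powder that lacks both elements, whether in crystalline or amorphous form.

I can therefore read the plateau in the ordinary way, as 70% silver, with no borate correction. I will weigh 35/0.70 = 50 mg of powder for each bath.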